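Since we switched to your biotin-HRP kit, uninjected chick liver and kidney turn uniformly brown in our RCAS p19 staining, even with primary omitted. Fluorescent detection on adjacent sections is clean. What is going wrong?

The most likely cause is endogenous biotin. Liver and kidney are rich in biotin-containing enzymes, which bind the kit's avidin or streptavidin reagent whether or not primary antibody is present. Your fluorescent stain is clean because, assuming it uses a directly labelled secondary, it never detects biotin.

Add an avidin/biotin block after the serum block and before the primary. Apply avidin for 15 minutes, rinse in PBS, apply biotin for 15 minutes and rinse again. Both steps are needed, in that order, because the free biotin fills the avidin's remaining binding sites. Heat retrieval exposes more endogenous biotin, so omit it if your p19 antibody works without it, or block afterwards.

The other candidate is endogenous peroxidase, although that is usually strongest in blood cells rather than uniform. Quench it with 3% hydrogen peroxide for 10 minutes, or 0.3% in methanol for 30 minutes for fragile frozen sections. Keep azide out of the HRP reagent, as it inhibits the enzyme.

You can tell these apart in one run with three uninjected sections, all without primary. Give the first DAB alone, the second the HRP reagent and DAB after a peroxide quench, and the third the same as the second plus the avidin/biotin block. Colour in the first indicates peroxidase. A brown second section and a clean third confirm biotin. If all three are clean, suspect the biotinylated secondary, and dilute it further or use one adsorbed against chicken proteins. Include a known infected section with the full protocol to check that p19 staining survives, and develop everything for the same time.

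Blocking can be incomplete in these organs. If colour persists, or you stain them routinely, use a biotin-free HRP polymer or directly HRP-conjugated secondary matched to your primary's host species. You will still need the peroxide quench, but the biotin problem goes away.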